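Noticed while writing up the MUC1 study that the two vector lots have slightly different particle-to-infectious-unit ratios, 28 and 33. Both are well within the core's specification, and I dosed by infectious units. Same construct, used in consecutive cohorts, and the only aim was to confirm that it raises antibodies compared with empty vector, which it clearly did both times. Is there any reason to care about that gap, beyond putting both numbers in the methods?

No, there is no reason to care about that gap. Ratios of 28 and 33 differ by about 18%, which is within the ordinary variability of an infectious titre assay, so you could easily get both numbers by titrating the same lot twice.

Dosing by infectious units means that one cohort nominally received slightly more particles, but that has no bearing on whether the construct raises antibodies compared with empty vector. Getting the same answer with two lots in separate cohorts strengthens your conclusion.

Put both ratios in the methods, along with the dose, the titration method and which cohort received which lot, and carry on with the write-up.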